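A control that discards too much makes ordinary effects look special.

Yeast with faulty sphingolipid synthesis are unusually sensitive to the membrane-binding protein α-synuclein, while tolerating soluble proteins. But normally harmless fluorescent protein can also impair their growth once anchored to membranes. Soluble controls omit that burden.

Flies engineered so that light activates chosen neurons may approach the light. So may flies with an empty genetic driver, for unknown reasons. The two cases share a logic: the supporting machinery can shift the baseline unaided.

**Worked case**

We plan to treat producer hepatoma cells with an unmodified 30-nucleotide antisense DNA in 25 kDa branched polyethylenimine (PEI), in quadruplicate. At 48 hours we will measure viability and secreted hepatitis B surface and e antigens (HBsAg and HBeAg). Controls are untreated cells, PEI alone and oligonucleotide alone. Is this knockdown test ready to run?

No control contains the assembled complex, which corresponds to the anchored protein or empty driver. Whatever it does will be scored as targeting, so a useless sequence could pass.

Indeed, such complexes can lower HBsAg by 50–60% without targeting, although the separate ingredients and PEI with plasmid do nothing. Viability and HBeAg stay normal, giving false reassurance.

Before running, add a non-targeting 30-mer complex with the same strandedness, backbone, dose and PEI-to-DNA ratio. Count only suppression beyond that baseline, and ideally repeat the pair with another carrier.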